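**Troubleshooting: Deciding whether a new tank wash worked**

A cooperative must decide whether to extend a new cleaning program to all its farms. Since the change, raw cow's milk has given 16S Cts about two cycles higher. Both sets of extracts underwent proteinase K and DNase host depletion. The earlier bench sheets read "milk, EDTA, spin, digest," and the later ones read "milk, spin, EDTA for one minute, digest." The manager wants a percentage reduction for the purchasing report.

Reporting a 75% reduction would credit the wash with a difference that sample preparation alone could produce.

**Likely cause.** The later milk was centrifuged untreated, which compacts casein and cells into a clot. A minute in EDTA is not equivalent to preventing that clot, even if the amount seems sufficient. Remaining casein probably impedes proteinase K, and the penalty can approach two cycles. Since the signal ratio is (1 + E)^ΔCt, an efficiency E near 1 makes that an apparent fourfold drop.

**Remedy.** Collect fresh milk under both cleaning programs. Before any centrifugation, supplement every 45 mL with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE. Spin at 13,000 × g for 20 minutes at 4 °C, confirm that nothing has clotted, and finish all extractions alike. Base the purchase on those results.

**Confirmation.** The penalty's size rests on little evidence, so do not subtract a fixed correction. Run both bench sheets on replicate aliquots of a single milk, including blanks and template dilutions to reveal background and inhibition.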